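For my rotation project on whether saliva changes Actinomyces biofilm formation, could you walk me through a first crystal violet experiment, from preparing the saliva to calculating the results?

Start by comparing saliva-coated and buffer-coated wells. Once donor consent and approval are covered, collect 5 mL of saliva on ice, spin at 10,000 g for 10 minutes, dilute 1:1 in PBS and pass through a low-binding 0.22 µm filter.

Coat six wells each of a 96-well plate with 100 µL of saliva or PBS for an hour at 37 °C. Aspirate and add 100 µL of culture at OD600 0.05 in BHI. Include cell-free wells for both coatings, since saliva stains too. Incubate anaerobically at 37 °C for 48 hours.

Rinse gently twice, dry and stain with 0.1% crystal violet for 15 minutes. Rinse three times, dissolve in 150 µL of 30% acetic acid and read at 590 nm. Subtract the cell-free PBS blank from both groups, divide the saliva mean by the PBS mean, and repeat on three days. Report saliva's own staining separately, since it may be lower with bacteria present and subtracting it could mimic inhibition. If it's large enough to change your conclusion, check attachment by microscopy.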